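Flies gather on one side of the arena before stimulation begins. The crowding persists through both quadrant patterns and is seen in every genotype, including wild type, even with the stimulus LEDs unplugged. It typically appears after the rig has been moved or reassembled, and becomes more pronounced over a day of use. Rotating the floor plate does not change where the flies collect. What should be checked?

Check for a temperature gradient first. A bias that grows through the day suggests that the infrared backlight, camera or a power supply is warming one side, perhaps because reassembly shifted a heat sink or blocked a vent. Measure both sides of the floor at startup and after several hours, then move or cool the source.

Next, check that the arena is level, since flies walk uphill, and block stray light from monitors or indicators. If there is airflow, look for pinched tubing and leaking seals.

To separate these, turn the whole rig 180 degrees. A bias that follows it is internal, while one that stays put implicates the room or bench. Confirm the fix with unstimulated wild-type flies once the rig is fully warm.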